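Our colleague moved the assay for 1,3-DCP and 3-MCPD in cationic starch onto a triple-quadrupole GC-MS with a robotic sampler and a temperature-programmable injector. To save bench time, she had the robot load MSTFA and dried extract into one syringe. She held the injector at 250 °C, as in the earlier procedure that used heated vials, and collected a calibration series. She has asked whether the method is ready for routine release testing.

The change that matters most is to start the injector cold: program it from 60 to 250 °C at 2 °C/s, with the split closed for 120 seconds. A hot injector suited samples that had already reacted in vials. Now silylation must happen in the liner, and MSTFA, boiling at roughly 130 °C, probably departs too soon. A better detector cannot recover derivative that never formed.

She should layer 1 µL of reagent, 0.2 µL of air and 1 µL of extract in the syringe. Suitable starting conditions include 1.5 mL/min helium, a 60 °C oven, a deactivated retention gap and a keeper such as propylene carbonate.

Next she needs a benchmark for full conversion, made by mixing standard with an equal volume of MSTFA and heating for 60 minutes at 70 °C under an intact septum. For 1 µL of that mixture, which holds half as much analyte, apparent yield equals the co-injection area divided by twice the benchmark area. Ratios to labeled compounds cancel the loss and must not guide this work.

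She should then compare the ramp with fixed temperatures below, at and above 100 °C, using 60 seconds splitless and about four injections apiece. The limiting compound's yield and precision determine the winner. The best fixed setting, probably near 100 °C, tends to deliver less than half, while the ramp may reach half for 3-MCPD and four-fifths or so for 1,3-DCP. Experience differs between laboratories, and her liner may shift the optimum, so this check is essential.

For release testing, each analyte needs its labeled analogue added before extraction, with calibrants injected identically. She should confirm starch spikes at the reporting limit and inspect blanks after high standards for buildup. If full conversion is required, she should return to vials at about 70 °C for 45 minutes or more.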